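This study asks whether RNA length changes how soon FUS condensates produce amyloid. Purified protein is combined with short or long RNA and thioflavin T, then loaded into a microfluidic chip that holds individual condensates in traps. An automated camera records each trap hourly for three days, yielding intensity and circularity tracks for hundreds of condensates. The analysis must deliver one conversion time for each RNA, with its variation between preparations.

Timing will come from parallel whole-sample measurements. A trapped condensate is fluorescent from the outset, and its appearance may hold steady while the mixture develops fibrils. Demanding an intensity jump could thus classify a converting mixture as negative, however many traps are tracked.

1. Part of each mixture will enter a sealed fluorometer cuvette immediately, with 10 µM dye, at the chip's temperature. Emission at 485 nm, excited at 440 nm, will be logged four times hourly. Identical gentle stirring will keep material suspended.
2. The corresponding RNA-plus-dye blank will be subtracted.
3. Traces climbing beyond control drift will be scaled from zero (fresh condensates) to one (plateau). We will report the crossing of 0.5 as a mean and spread across preparations, treating two-phase traces one phase at a time.
4. Negative-stain electron microscopy must reveal unbranched fibrils in aged material that were absent initially.

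Chip tracks will describe morphology and cannot overrule this call. The half-times will apply to the stirred mixtures, and will not reveal whether fibrils grew inside or outside condensates.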